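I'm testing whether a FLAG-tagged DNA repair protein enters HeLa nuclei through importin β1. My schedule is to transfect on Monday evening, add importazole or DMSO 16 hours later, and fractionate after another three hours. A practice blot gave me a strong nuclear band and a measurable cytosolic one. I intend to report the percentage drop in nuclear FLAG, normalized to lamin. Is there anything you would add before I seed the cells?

Add a non-nuclear FLAG protein under the same promoter, with and without drug. Importazole can depress transient protein levels within three hours, so your percentage could exaggerate the defect, and cytosolic FLAG may fall despite blocked import.

Estimate the general decline from the control's cytosolic band. Claim import dependence only if your nuclear loss repeatedly exceeds it, with (N_drug / N_vehicle) / (C_drug / C_vehicle) below one and no matching nuclear loss in the control. Here N is nuclear FLAG/lamin and C is cytosolic FLAG/GAPDH.

Not every lab sees this decline, and your proteins may respond differently, so compare treated and untreated whole lysates for both.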